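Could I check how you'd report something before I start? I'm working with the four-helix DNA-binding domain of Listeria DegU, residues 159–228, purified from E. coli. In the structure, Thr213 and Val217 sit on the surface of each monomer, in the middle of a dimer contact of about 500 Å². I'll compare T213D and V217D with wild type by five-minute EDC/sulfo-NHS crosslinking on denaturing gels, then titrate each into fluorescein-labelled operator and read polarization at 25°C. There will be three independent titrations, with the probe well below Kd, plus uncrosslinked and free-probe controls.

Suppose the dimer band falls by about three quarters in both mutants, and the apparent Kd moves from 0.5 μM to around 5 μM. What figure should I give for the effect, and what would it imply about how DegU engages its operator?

Your number starts with the protein you add, so the first question is how much of it is folded. Aspartate could destabilize a small domain, but explaining a tenfold shift through lost active protein would require roughly 90% to be inactive, in both mutants. These positions are exposed in the monomer, where aspartate usually costs little stability, so that is unlikely for soluble, well-behaved preparations. A CD spectrum would be useful supporting evidence.

Next, the protein partitions between monomer and dimer, and EDC captures only pairs with a suitably placed carboxyl and amine during those five minutes. The rest runs as monomer. Your substitutions remove no reactive groups, so the weaker band reasonably indicates less association, although its intensity is not an equilibrium dimer fraction.

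In the titration, the scarce probe takes up almost no protein, so added concentration approximates free concentration. The midpoint, however, combines DNA contact with subunit association. Extra negative charge could weaken DNA attraction somewhat, but two substitutions at the dimer contact that also reduce crosslinking without DNA point mainly to the interface. Take the mutants to roughly 50 μM or more to define their plateaus.

I would report about tenfold weaker apparent operator affinity, from 0.5 to around 5 μM, with the uncertainty from your titrations, and separately about 75% less crosslinked dimer. This supports the domain engaging its operator as a dimer, with the Thr213/Val217 surface stabilizing the complex. It does not give a dimerization constant or show whether pairing precedes DNA binding, and full-length DegU may gain further contacts through its receiver domain.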